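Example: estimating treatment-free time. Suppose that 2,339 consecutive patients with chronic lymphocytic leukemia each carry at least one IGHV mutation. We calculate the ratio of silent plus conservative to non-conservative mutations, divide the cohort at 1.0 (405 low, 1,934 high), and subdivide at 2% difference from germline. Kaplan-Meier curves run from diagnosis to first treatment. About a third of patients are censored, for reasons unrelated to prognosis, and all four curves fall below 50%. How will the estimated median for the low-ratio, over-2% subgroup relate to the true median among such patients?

My first thought is that the 1.0 cutoff is arbitrary, so another line might give another median. But moving it changes who belongs to the subgroup, and the true median moves along with the estimate. To bias this comparison, membership would have to depend on later follow-up, whereas it comes from an essentially fixed sequence. The cutoff matters only if I claim that 1.0 is a biological threshold.

Next I wonder whether patients run out before the curve reaches halfway. If roughly half of the 405 exceed 2%, I have about 200 patients and perhaps 100 to 130 treatment events, allowing for heavier censoring in slower disease. Against that attrition, the curve does cross 50%, so no extrapolation is needed. Censoring unrelated to prognosis costs precision without systematically shifting the curve. With roughly exponential waiting times, I get a standard error near 15% of the median, against a small-sample bias of probably a few percent at most.

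I therefore expect the estimated median to be close to the true median for low-ratio, over-2% patients, with no meaningful tendency to run high or low. I would report its 95% confidence interval, roughly 30% either side and wider if the curve is flat near the crossing.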